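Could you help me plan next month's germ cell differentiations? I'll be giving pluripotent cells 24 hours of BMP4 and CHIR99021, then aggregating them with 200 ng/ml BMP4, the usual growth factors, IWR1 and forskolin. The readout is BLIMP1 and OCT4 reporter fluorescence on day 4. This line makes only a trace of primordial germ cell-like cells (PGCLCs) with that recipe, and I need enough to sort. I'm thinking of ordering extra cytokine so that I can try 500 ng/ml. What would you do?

A low PGCLC count can arise when cells preinduced with BMP4 and a WNT agonist receive more BMP4 as aggregates. In at least one rhinoceros line, the percentage falls as that second dose rises. Your line may or may not behave that way, but testing only higher doses would miss it, so hold the order.

Preinduce one batch as usual and divide it among aggregates with 0, 50 and 200 ng/ml BMP4. Keep everything else constant, including IWR1 and forskolin.

Treat the zero wells as a candidate recipe and never as your negative control, since they could be your richest sample. Draw the BLIMP1 gate using undifferentiated cells and the OCT4 gate using cells without reporters. On day 4, compare both the double-positive percentage and the yield, which is that fraction multiplied by live cells per aggregate.

If added BMP4 does best, keep the winning dose. If nothing works, return to preinduction and WNT inhibition. If zero does best, stain for SOX17, TFAP2C and OCT4, repeat the run, and use that medium for your sorts.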